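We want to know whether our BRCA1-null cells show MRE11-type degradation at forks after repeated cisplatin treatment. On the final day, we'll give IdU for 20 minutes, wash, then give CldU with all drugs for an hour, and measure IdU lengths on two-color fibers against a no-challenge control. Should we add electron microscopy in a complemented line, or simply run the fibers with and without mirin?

Forks terminating during the first pulse are the common worry, but scoring only two-color fibers excludes them. The subtler issue is that an inhibitor's effect can be misassigned when two processes it touches both supply the signal. When reversed forks are counted, mirin may raise the number both by protecting them and by diverting forks from repriming, which overstates degradation.

For that to happen, the second route must be able to create the thing you measure. Your IdU tract is finished before mirin or the challenge arrives. A later switch from repriming to reversal can add a reversed fork, but cannot add IdU. Length preserved by mirin is therefore DNA that would otherwise have been lost. Simply run the fibers with and without it.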